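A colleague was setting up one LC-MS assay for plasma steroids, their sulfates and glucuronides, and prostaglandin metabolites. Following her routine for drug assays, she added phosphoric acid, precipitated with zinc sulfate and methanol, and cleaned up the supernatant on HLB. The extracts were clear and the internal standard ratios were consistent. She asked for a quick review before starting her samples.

Consistent ratios can conceal losses. Precipitating proteins drag bound analytes down, and phosphoric acid can worsen recovery. Replace the acid with proteinase K at 0.4 mg/mL plus 5 mM CaCl2, shaking for 15 minutes at 37 °C, which probably releases the bound material. Then add half a plasma volume of 0.1 M ZnSO4 and one plasma volume of cold methanol. Centrifuge, dilute the supernatant to 25% methanol, and load onto HLB. Evidence for this change is limited, so compare raw endogenous peak areas with and without digestion first.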